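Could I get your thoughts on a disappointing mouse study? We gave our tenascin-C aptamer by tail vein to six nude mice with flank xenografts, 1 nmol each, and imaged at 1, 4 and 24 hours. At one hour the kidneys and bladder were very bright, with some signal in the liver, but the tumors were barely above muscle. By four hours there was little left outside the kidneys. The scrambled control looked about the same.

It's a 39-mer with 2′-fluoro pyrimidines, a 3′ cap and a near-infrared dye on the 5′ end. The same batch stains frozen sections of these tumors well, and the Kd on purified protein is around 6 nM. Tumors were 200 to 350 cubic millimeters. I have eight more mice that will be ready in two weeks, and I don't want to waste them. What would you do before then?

My best bet is that the aptamer clears before enough reaches the tumor. At about 13 kDa it is filtered within minutes, which fits the bright kidneys and bladder. Degradation comes next, since unmodified purines remain vulnerable despite the cap. Third is poor access, because sections expose matrix that circulating aptamer may barely reach.

This week, incubate it in fresh mouse serum at 37 °C, sample at 0, 15, 60 and 240 minutes, and scan a denaturing gel for the dye. If it is mostly intact at one hour, concentrate on clearance. If not, you probably also need 2′-O-methyl purines wherever binding tolerates them, which will take more than two weeks.

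Meanwhile, start making aptamer and scramble with a 40 kDa PEG. Your dye occupies the 5′ end, so you will probably need a rush synthesis with a second handle. Remove free dye, then confirm that the conjugate still stains sections. If you saved tumors from the injected mice, scan them too, since kidney glare can hide modest uptake.

Use two mice as a pilot, one per PEG conjugate, keeping the dose at 1 nmol. Image before injection and at 1, 4, 24 and 48 hours with the kidneys masked, and take small blood samples to confirm longer circulation. Expect the best contrast at a day or later. If that looks promising, split the remaining six equally and finish with excised organs and tumor sections. PEG increases passive accumulation, so success means beating the PEGylated scramble.

If blood levels hold up but tumors stay dark, stain for CD31 to see whether vessels are sparse or the probe is stuck beside them. If the conjugates can't be ready, use the existing material and compare excised tumors at 15 and 60 minutes, with two mice per probe at each time.

Switch to alfalfa-free chow now, as it cuts gut autofluorescence considerably, especially near 700 nm.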